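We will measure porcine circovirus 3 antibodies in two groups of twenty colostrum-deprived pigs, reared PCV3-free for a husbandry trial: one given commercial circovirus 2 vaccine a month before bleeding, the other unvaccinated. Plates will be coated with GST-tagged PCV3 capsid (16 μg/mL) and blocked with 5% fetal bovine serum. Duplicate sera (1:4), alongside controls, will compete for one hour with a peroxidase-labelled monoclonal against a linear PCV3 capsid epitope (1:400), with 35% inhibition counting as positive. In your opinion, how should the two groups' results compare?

Both groups should test negative, with similar inhibition values well below 35%, since neither has met PCV3 or received maternal antibody through colostrum.

That expectation would fail if vaccine-induced PCV2 antibodies bound the PCV3 capsid at or near the monoclonal's epitope. However, the two capsids share only roughly a third of their amino acids, making such competition unlikely. Any antibodies to GST or bovine blocking proteins would bind elsewhere and should barely hinder the monoclonal. Serum at 1:4 may cause some nonspecific inhibition, but both groups share that background.

The straightforward prediction therefore holds: vaccinated and unvaccinated pigs should be essentially indistinguishable, and seronegative for PCV3.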